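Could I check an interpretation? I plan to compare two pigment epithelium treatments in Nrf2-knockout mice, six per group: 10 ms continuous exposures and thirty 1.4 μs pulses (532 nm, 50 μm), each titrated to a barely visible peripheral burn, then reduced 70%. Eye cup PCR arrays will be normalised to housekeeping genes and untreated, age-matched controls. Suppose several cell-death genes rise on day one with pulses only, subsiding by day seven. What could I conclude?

The first thing I'd ask is which tissue you are really treating. A barely visible burn is a subjective endpoint, and the whitening reflects damage to the neural retina, so could the expression changes come from collateral retinal injury? For that to happen, the treatment spots would have to remain near the burn threshold. You are delivering only 30% of the titration setting, so you would need to have overestimated that threshold roughly threefold. Ordinary differences in judgement and pigmentation are unlikely to use up that margin across a group of mice.

The direction of the result helps too. Heat spreads roughly a micrometre during a 1.4 μs pulse, staying close to the melanosomes, whereas in 10 ms it spreads tens of micrometres and can reach the photoreceptors. Collateral heating should therefore show up more readily with the continuous exposure, which is your quiet group. With the neural retina removed from the eye cups as usual, the RNA also comes mainly from pigment epithelium, choroid and sclera. I wouldn't put this pattern down to retinal burns.

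What fits well is that short pulses can form microbubbles around melanosomes and damage the cells containing them, while a continuous exposure this far below threshold warms them sublethally. A response on day one that fades within a week suits small injuries that neighbouring cells then cover. Your untreated controls account for age, and both laser groups share the knockout background.

So you could conclude that, at these settings in Nrf2-knockout mice, the pulsed treatment triggers a transient cell-death gene response that the continuous treatment does not detectably produce. That is consistent with brief, self-limiting injury to the targeted pigment epithelium, with the response resolving by day seven.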